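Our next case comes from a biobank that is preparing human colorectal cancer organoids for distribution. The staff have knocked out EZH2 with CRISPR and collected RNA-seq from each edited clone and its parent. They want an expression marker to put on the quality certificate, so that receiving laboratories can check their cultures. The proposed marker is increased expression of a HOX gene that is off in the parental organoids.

That criterion could reject good clones. In mouse lung adenocarcinoma, Ezh2 loss awakens Hox genes in monolayers but leaves them silent in tumoroids and tumors. The tumoroids retain H3K27me3 at master-regulator promoters, while lineage genes like Foxp2 lose it and rise.

Evidence from one mouse model cannot settle what human colon does, so the staff must check. They should certify clones by EZH2 protein and global H3K27me3, then map the mark in the organoids themselves. Their marker should both lose methylation and gain expression there, with intestinal-lineage genes as sensible first candidates.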